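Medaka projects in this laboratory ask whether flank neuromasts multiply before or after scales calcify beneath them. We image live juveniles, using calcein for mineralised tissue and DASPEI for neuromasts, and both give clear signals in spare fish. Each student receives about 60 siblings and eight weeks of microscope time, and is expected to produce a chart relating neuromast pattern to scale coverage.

The usual plan would put every fish through both dyes every week, which assumes that DASPEI works as well on later exposures as on the first. In sticklebacks, repetition is reported to make it unreliable. If medaka behave similarly, missed organs would look like losses or late additions. That report is unquantified, other laboratories have had mixed outcomes, and it may not apply to this species.

1. Default to one DASPEI exposure per fish until you have tested repetition. A bright first stain says nothing about the fifth.
2. Confirm doses and filters on spare medaka, because the amounts below come from stickleback work. Try FITC and Texas Red filters before changing dyes.
3. Keep eight fish separately for individual scale histories. Stain weekly in 0.2% calcein for 10 minutes, wash twice and photograph under light anaesthesia. These fish receive no DASPEI.
4. Reserve 32 fish for the neuromast chart and draw four each week. Adjust the spacing using the scale histories, so that you cover bare through fully scaled flanks.
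5. Stain each drawn fish with calcein, wait one or two days, and apply 0.025% DASPEI for 15 minutes. Rinse, photograph and remove it from the study, so that earlier exposure cannot affect any count.
6. Note length, but rank fish by scale coverage, since equally long fish may differ in stage.
7. Score calcification and neuromast number and position in each segment, then tabulate them together. The resulting sequence comes from different animals and cannot show that one structure induces the other.
8. Use the remaining fish to check the restriction. Restain a few weekly for all eight weeks, comparing them with stage-matched siblings receiving DASPEI for the first time. Cover the whole period, because nobody knows when failure might begin. Lower or more erratic counts favour keeping single exposures, while agreement throughout supports following individuals in future.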